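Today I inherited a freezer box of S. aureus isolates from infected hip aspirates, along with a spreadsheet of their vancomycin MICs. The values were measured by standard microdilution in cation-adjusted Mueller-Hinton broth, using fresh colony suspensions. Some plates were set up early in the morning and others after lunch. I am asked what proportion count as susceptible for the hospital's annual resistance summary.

Numbers like these come from suspending colonies evenly, diluting to about 5 × 10^5 CFU/ml, and incubating the cells in wells that already contain drug.

The hip origin makes me think about aggregate size. That matters when S. aureus grows in synovial fluid before treatment: shaken cultures reach 5–30 µm aggregates around 6 hours and visible clumps around 9, and the two may respond differently. Those times vary among labs, so for such an experiment I would check them by imaging and test both sizes.

But these cells were in broth and met vancomycin immediately. They had no interval in joint fluid in which to aggregate, and morning and afternoon plates started in the same state. Standard breakpoints were also defined for exactly this test.

I'll proceed normally. I'll confirm that the control strain was in range, keep the first isolate per patient, apply the current breakpoint, and divide the susceptible count by the number tested. The summary will give that percentage with its denominator.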